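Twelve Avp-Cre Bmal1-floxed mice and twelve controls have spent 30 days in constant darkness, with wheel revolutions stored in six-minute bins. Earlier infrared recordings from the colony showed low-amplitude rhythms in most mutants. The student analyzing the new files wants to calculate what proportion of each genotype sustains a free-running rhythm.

Treat each count as a repeating signal plus noise. Fold N bins into K complete cycles of P bins, with column means Mh and grand mean M. The periodogram statistic is

Q = K × Σ(Mh − M)² / s²,

where s² is the variance of all N counts. For independent noise, Q approximately follows chi-square with P − 1 degrees of freedom.

If the signal lasts for only a fraction f of the record, its folded amplitude shrinks to about f times the original. Q can remain significant, so a whole-record pass cannot establish persistence.

That matters here because this genotype, despite its lingering infrared rhythm, mostly becomes arrhythmic on wheels after about 10–20 days. Calculate Q separately for days 1–10 and 21–30, and report both proportions, expecting few late passes among mutants.

Shortening the window reduces power, so verify that controls still pass and mutants still run. Date each loss from the actogram.

Reports from different laboratories conflict. Test the expectation by scoring your infrared records over matching days, remembering that separate cohorts cannot establish that wheels caused a difference.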